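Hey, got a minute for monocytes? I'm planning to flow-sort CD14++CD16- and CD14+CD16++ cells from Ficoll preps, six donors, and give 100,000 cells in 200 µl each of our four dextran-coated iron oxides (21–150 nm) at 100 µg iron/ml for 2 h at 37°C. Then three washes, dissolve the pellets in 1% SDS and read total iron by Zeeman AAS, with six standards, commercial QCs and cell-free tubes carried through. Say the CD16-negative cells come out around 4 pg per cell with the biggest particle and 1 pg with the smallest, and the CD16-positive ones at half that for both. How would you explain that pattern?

My first question is whether that iron really came from the particles, since AAS also counts the cells' own. A monocyte holds roughly femtograms to tens of femtograms, while the smallest signal here is 500 fg, and the subset gaps are 0.5 and 2 pg. Native iron is too small, and a fixed background couldn't produce a gap that grows with particle size. Even stray red cells, at about 0.1 pg each, would have to outnumber the sorted monocytes.

Next I think about the tubes and washes. Each tube receives 20 µg of iron and yields only 0.05 to 0.4 µg, so sticking or pelleted particles could matter, but the cell-free tubes measure that. SDS lyses cells without dissolving the oxide, but the furnace atomises it, so a well-mixed lysate should be fine.

I also wonder about the sorting antibodies, since anti-CD16 could block or trigger its receptor. Dextran-coated particles should enter mainly through scavenger receptors, complement receptors and pinocytosis, though, so occupying CD16 is unlikely to halve uptake at both sizes.

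Provided the blanks are low, I would read this as a real difference. Classical CD14++CD16- monocytes are larger and generally more phagocytic than the patrolling CD16-positive cells, which fits twice the loading. Bigger particles engage more receptors at once and deliver more iron per uptake event, while small dextran-coated ones are poorly recognised. The constant ratio suggests similar size preferences with different overall capacity. Strictly, I would report cell-associated iron, although after two hours at 37°C and three washes, most is probably internal.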